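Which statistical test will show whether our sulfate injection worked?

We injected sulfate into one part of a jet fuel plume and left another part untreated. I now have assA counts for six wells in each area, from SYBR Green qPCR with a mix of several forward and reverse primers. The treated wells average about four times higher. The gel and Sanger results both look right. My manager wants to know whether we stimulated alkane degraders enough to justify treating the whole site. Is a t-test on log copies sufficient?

**Best answer**

No test on those counts can tell you whether the extra signal is assA. Sulfate can change the whole community, including organisms whose unrelated genes your primers happen to amplify, and SYBR reports all of it. You can get a convincing band and Sanger match even when most sequence types aren't identifiable as assA, because gels sort by length and Sanger overlooks rare sequences. Your fourfold difference might be real, but check it this way.

1. Add fuel-free wells from the site. Your untreated wells are still contaminated, so they don't show what clean water reads. Anything close to the clean value isn't evidence of enrichment.
2. Get deep amplicon sequencing for high, low and clean wells, ideally including all twelve of yours. This is where to spend the money. Put adapters on each forward and reverse primer and preserve the mixing ratios.
3. Merge pairs, discard poor reads, cluster near 97% identity and BLAST against a general nucleotide database.
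4. Begin with a threshold of 70% identity and coverage to known assA. Look at what the hits are annotated as, then verify candidates in a tree with trusted references and pyruvate formate lyase as an outgroup.
5. Sort clusters into target, off-target and unresolved. Take f = target reads / all quality-filtered reads for each well, once with unresolved reads as target and once without. Don't use one site-wide f, which would leave your ratio unchanged.
6. Repeat your comparisons on copies × f, including the comparison with clean wells. If the differences collapse or f is low, build new primers from your confirmed sequences and retest.

Purifying and reamplifying products skews their proportions, so step 6 checks robustness without giving true copy numbers. Until then, tell your manager that apparent copies are higher but may include non-specific product.

Before scaling up, also measure alkylsuccinates, since genes establish only capability. They won't always track assA, and a non-detect for either doesn't prove that nothing is degrading.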